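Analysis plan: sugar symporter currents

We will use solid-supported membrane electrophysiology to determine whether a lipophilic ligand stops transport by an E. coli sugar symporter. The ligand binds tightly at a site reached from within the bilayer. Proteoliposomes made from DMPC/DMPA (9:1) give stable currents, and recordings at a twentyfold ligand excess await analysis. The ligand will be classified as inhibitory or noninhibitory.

Those recordings alone cannot justify a negative classification. We expect near-control currents, because DMPC/DMPA can preserve function while raising the required dose some thirtyfold over native-like lipids, possibly through poor ligand penetration. That estimate has limited support and will be checked here.

We will therefore also reconstitute in POPE/POPG (4:1), with identical lipid-to-protein ratio and preincubation. Both dose series will span equimolar to at least 300-fold, each expressed relative to its own vehicle control. Low-dose suppression in POPE/POPG will count as inhibition. Suppression only at high loading will be flagged as possible bilayer damage.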